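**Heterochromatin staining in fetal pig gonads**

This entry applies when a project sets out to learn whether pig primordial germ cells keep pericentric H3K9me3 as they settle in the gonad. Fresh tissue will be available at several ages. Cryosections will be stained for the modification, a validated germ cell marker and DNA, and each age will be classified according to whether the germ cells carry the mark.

A germ cell can stain negative beside bright somatic cells and still carry the mark. This happens in routinely fixed day 11.5 mouse embryos, where H3K9me3 is merely reduced. Whether it happens in pigs is not established, so test your material.

1. Cut adjacent sections from fixed tissue at each age and remove the embedding medium, so that you compare like with like.
2. Post-fix one for 10 minutes at room temperature and one for 30 minutes at 37 °C. The latter preserves the signal in mice, though it is not a proven optimum.
3. Stain and image the pair identically. Pericentric signal found only after extended fixation identifies a false negative.
4. Dry freshly dissociated cells gradually on slides covered with fixative containing Triton X-100, then stain these spreads. Extra fixation alone misses some targets.
5. Compare mean pericentric intensities in germ and somatic nuclei to distinguish reduction from absence.
6. Record the mark as present if either method reveals it. If neither does and somatic staining is good, record loss as more likely but unproven.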